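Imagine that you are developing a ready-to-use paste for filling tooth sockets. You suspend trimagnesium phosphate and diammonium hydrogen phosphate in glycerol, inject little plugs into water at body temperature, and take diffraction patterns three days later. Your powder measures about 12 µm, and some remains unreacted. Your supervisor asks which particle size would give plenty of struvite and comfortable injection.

Most of you will say smaller. But ask where the water comes from. It must travel inward, and fine powder seems to block the way, even in little plugs. Grind everything down and roughly the same share reacts, but you get dittmarite, with one water, and hardly any struvite, with six.

So leave the bulk coarse. For comfortable injection, swap about a quarter for 3–4 µm grains, which probably improve packing. You sacrifice some struvite that way. The evidence is narrow, so confirm your choice by diffraction and syringe force.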